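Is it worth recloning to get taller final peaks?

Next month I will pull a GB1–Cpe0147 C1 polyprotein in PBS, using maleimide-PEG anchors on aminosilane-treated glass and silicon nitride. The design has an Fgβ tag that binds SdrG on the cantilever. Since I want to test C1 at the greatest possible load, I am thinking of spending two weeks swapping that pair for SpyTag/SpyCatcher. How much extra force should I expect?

Expect to lose force. Your Fgβ/SdrG handle is reversible but should exceed 2 nN, and hands-on experience with those anchors is that covalent SpyTag/SpyCatcher pickup detaches at a lower maximum. Don't count on a specific size for the drop, or blame the pickup bond alone, because the setups being compared also differ in polyprotein and tip protein.

Spend a little of that time on a pilot at 1.6 μm/s, and take your usable range from single tethers showing all the GB1 steps. Skip the recloning and keep Fgβ/SdrG.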